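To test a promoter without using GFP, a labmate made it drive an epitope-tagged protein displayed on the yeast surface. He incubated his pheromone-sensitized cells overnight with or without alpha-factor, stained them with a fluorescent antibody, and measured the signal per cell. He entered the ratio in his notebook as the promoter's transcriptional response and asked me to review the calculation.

That ratio measures displayed protein, which pheromone can roughly triple without inducing the promoter. This general gain is dose-dependent, needs Ste12 and survives FAR1 deletion, so it mimics regulation.

He should treat and stain matched strains displaying the protein from constitutive promoters, along with untagged cells. For each treatment, he should subtract the untagged background, divide by linear side scatter, and then compare treated with untreated values. If the constitutive ratios settle near one, a clear remaining change suggests regulation, pending mRNA confirmation. His original ratio remains valid for reporting display level.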